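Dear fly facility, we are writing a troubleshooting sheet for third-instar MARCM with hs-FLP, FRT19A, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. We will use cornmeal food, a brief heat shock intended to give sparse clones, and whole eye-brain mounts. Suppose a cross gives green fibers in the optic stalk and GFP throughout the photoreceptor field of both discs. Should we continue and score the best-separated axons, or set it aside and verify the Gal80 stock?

Dear colleagues, judging a stock by unwanted signal requires knowing what successful repression looks like, since a working repressor can leave some expression. In this system, Bolwig's nerve is green even when Tub-Gal80 is present. Clone-free preparations normally show that one bundle passing through the stalk into the brain, and someone could discard a good cross because of it.

That explanation covers only the nerve, however, which has no cell bodies in the disc. You describe labeling across the entire photoreceptor field, which neither the nerve nor sparse clones could produce. Missing Gal80 is the right suspicion. Set the cross aside, check the parental genotypes and how the larvae were selected, and restart with a verified Tub-Gal80 stock.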